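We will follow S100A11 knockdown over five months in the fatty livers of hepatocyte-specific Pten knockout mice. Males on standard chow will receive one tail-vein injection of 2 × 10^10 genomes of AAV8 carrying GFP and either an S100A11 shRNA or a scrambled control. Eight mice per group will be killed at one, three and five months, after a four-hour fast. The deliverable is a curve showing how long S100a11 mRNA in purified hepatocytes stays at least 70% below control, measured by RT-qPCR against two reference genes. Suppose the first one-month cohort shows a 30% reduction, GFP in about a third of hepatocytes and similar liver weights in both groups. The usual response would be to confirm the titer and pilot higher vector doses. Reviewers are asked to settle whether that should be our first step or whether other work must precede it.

We can start by asking whether the hairpin is weak or is reaching too few cells. If a third of hepatocytes carry the vector and the rest are unaffected, even complete silencing would lower the pooled mRNA by only about 33%. A 30% reduction therefore suggests roughly 90% knockdown in the green cells. That estimate is rough, since GFP scoring can miss dim cells, but it gives us no reason to redesign the hairpin. At that potency we would need to reach nearly 80% of hepatocytes.

Could the assay be hiding a better result? Macrophages and other nonparenchymal cells express S100a11, but we are purifying hepatocytes and using two reference genes, and the GFP count independently accounts for the shortfall. Could the hairpin be killing transduced cells? Similar liver weights cannot exclude that, because liver regenerates, but shRNA toxicity is mainly a problem at high doses, and nothing here points to it.

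The more serious possibility is that we transduced most of the liver and then lost the vector. AAV genomes are largely episomal, and Pten-null livers have increased hepatocyte proliferation, so dilution is a risk. However, falling from nearly complete coverage to a third within a month would take substantial growth or turnover, which is unlikely assuming we inject adults. Meanwhile, our dose is five to ten times below the typical 1 to 2 × 10^11 genomes used for nearly complete transduction, so partial coverage is unsurprising. Slower loss over five months is what our curve is meant to measure, and we can only measure it once we start above the threshold.

So we can be fairly confident that the usual response is right and that nothing needs to precede it. We should confirm the titer and pilot about 1 × 10^11 and 3 × 10^11 genomes with matched scrambled controls, reading GFP and mRNA at one month. Because raising the dose raises the risk of hairpin toxicity, we should measure serum ALT in those same mice.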